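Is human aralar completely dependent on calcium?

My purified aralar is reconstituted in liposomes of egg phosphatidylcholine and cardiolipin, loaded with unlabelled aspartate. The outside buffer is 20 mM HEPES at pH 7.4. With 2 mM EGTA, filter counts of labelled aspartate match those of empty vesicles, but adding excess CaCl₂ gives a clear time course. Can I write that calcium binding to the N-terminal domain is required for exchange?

Repeat the comparison with about 1.5 mM free Mg²⁺ in both conditions, correcting for EGTA binding and keeping magnesium present from reconstitution onwards. At low salt, stripping divalent cations from cardiolipin membranes can stop transport, probably by destabilising them. Calcium then restores uptake without regulating anything. Aralar's relative citrin shows this artefact.

Also assay aralar without its N-terminal domain. A similar calcium response would rule out that domain as the cause. Claim regulation only if, with magnesium present, the wild type responds while this construct and a folded calcium-site mutant do not.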